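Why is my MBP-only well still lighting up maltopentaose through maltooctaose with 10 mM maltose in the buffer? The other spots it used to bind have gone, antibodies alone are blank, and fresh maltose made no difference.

Most likely it's real MBP binding that maltose hasn't fully outcompeted, so switch to maltotriose, which binds MBP about six times more tightly. Longer maltooligosaccharides also bind more tightly than maltose, and dense spots plus antibody clustering probably add avidity. Losing the other spots shows your maltose is working.

- Use 10 mM maltotriose, preincubating for 15 to 30 minutes and keeping it in the binding and antibody steps. Start with 1 mM in every wash. That amount is less certain, so raise it if those spots persist in the MBP-only well.
- If needed, reduce the avidity by lowering the protein concentration or adding antibodies sequentially if you precomplex. Match MBP and fusion by molarity, and bear in mind that weak real hits may fade too.

If those four spots don't matter to you, flag them as tag binding and carry on. If your protein might bind alpha-glucans, cleave off and remove the MBP or switch tags, because either sugar could suppress its binding too.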